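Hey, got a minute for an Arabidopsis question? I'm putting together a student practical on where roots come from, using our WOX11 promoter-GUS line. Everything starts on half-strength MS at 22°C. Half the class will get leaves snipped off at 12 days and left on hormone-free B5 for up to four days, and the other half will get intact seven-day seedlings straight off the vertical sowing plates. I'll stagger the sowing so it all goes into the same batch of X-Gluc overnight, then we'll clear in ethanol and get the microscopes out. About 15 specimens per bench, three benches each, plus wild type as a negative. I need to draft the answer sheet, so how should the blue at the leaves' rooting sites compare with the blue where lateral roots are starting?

Let's put the two clocks side by side. In a cut leaf, auxin gathers near the wound and switches on WOX11 in vascular founder cells within roughly one to two days. Expression falls as primordia form around day four, but GUS lingers, so we have a comfortable window. Seven-day seedlings should each carry several early lateral roots, giving us plenty of sites across 45 plants. On vertical plates, undamaged roots normally make these without WOX11.

Could B5 versus half-strength MS create the contrast? Their salts differ, but neither supplies hormones. The medium would have to act as a local on/off switch, which wounding and auxin accumulation explain much better. Overnight staining could also saturate strong sites and spread the blue a little, but that blurs intensity without making silent sites positive, so we should score presence and position.

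For the answer sheet, we expect clear blue around the veins at the leaf's cut base, most reliably from about day two, and little or none where lateral roots start. Freshly cut leaves and wild type should be blank at those sites, and older leaf primordia may be paler. Adventitious rooting from leaves switches on WOX11, whereas ordinary lateral rooting on these plates generally doesn't.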